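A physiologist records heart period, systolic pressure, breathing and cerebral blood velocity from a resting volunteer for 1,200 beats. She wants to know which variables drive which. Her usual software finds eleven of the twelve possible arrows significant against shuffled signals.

**Does significance establish these arrows?**

No. With linear measures, a few nonlinear couplings can create false links anywhere, and these survive phase shuffling.

**What should she run next?**

She should run partial mutual information on mixed embedding (PMIME), which selects each target's most informative lagged predictors until gains become insignificant. A much sparser, different network casts doubt on every original arrow.

**Would that settle it?**

No. PMIME can miss frequency-specific coupling, which breathing may produce. Evidence across labs is mixed, so she should test both measures on matched simulations with known links.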